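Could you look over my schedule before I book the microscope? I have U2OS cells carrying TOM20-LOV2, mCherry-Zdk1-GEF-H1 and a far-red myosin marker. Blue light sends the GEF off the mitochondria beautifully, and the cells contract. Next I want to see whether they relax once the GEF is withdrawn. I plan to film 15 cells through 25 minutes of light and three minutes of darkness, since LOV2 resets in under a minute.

Darkness may not withdraw your GEF. Plain TOM20-LOV2 tends to aggregate, so cytosolic GEF-H1 can stay high long after LOV2 resets, however good the release looks.

First, rebuild the anchor with moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Image that tag last, because exciting it activates LOV2. Even then, expect only about half your cells to recover after long illumination, so book time for at least 30.

Pilot your exposure with dim light, stepping it down over ten minutes and allowing roughly half an hour of darkness. In epifluorescence, follow the minimum mCherry intensity in a region clear of the nucleus and dense mitochondria. Correct for bleaching, then calculate R = (F_lit − F_end)/(F_lit − F_base) from each cell's fully released, final and starting signals. Look for R near 1 and cargo back on mitochondria, and check for aggregates.

Score relaxation only in cells that recapture, and report your exclusions. Otherwise, leftover GEF could pass for contractile memory. The redesign's benefit hasn't been quantified, so let your pilot guide you.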